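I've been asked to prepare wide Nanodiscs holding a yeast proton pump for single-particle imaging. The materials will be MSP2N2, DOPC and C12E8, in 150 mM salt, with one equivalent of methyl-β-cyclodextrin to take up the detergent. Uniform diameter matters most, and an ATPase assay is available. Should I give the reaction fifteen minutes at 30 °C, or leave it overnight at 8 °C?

The overnight option assumes that time can substitute for temperature. But the trigger acts quickly however long I leave the tube afterwards. Where organisation has to keep pace with a rapid change, slowing it can spoil the product, and waiting may not repair it.

Here the rapid change is detergent capture, and the process that probably lags in the cold is lipid exchange. With MSP1D1, cool assembly gives fewer and less uniform empty discs. I can only suspect the same of this larger scaffold with a pump inside, but the cost would be just the spread of diameters I need to avoid.

So I favour the short, warm reaction. DOPC being fluid at 8 °C isn't enough to promise good discs by this method. First I'll run empty MSP2N2 discs at 8, 20 and 30 °C, sampling at 10 minutes, 15 minutes and overnight, and compare peak height and width at 280 nm. Then I'll check an aliquot of pump for retained turnover after resolubilising it. If both support 30 °C, I'll prewarm for 5 minutes, add cyclodextrin, incubate for 15 and then chill.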